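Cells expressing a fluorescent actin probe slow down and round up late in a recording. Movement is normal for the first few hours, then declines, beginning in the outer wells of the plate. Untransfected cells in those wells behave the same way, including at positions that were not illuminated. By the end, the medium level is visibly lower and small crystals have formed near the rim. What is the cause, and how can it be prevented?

The cause is evaporation. As water leaves the medium, salts concentrate and the rising osmolality makes cells slow down and round up. The lower level and crystals show substantial drying, and outer wells go first because they are most exposed. Since untransfected and unilluminated cells behave the same way, neither the probe nor phototoxicity explains it.

Start by restoring humidity. Fill the chamber reservoir with warm sterile water, make sure it will last the whole run, and check that the incoming gas bubbles through a heated humidifier. Dry gas, excessive flow and a poorly seated chamber lid are the usual faults, so use the lowest recommended flow and check the seals. Let everything equilibrate for about an hour before imaging.

Then protect the plate. Use only the inner wells for cells, and fill the outer wells and any spaces between them with sterile water or PBS. Use generous volumes, about 200 µl per well in a 96-well plate or 1 ml in a 24-well plate, and keep the lid on. If droplets collect under the lid, water is distilling out of the wells, so set the lid heater a degree or two above the base.

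If the chamber still cannot hold humidity, use a gas-permeable, low-evaporation seal or cover the medium with embryo-grade mineral oil. Oil lets CO2 through but absorbs hydrophobic compounds, making it a poor choice for many drug experiments. Avoid topping up with medium as a remedy, because it leaves the excess salt behind.

Before using more cells, run a plate of medium for the full duration and weigh it before and after, checking edge wells separately with a pipette. Aim to lose less than about 5% of the liquid. An osmometer is more direct, and should read close to fresh medium, usually 280 to 340 mOsm/kg. In the existing recordings, keep only the early period when outer and inner wells agree and speeds are steady.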